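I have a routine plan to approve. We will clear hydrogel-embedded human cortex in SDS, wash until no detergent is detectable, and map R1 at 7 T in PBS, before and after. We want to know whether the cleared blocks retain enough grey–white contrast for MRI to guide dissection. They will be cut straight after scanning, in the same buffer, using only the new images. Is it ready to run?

Leftover detergent is the obvious worry, but the washing endpoint covers that.

What makes me pause is a treatment that removes one thing while disturbing others, which inflates the apparent importance of its target. A mutation meant to separate the gene regulator YAP from its partner TEAD also loosens its association with SRF, so TEAD can seem necessary when it isn't. Likewise, clearing removes lipid but also swells tissue up to about threefold in volume, probably diluting away contrast that then gets credited to lipid.

For that to mislead me, though, I would have to be assigning the loss to a cause. We only ask whether the boundary is visible in the block as it will be cut, swollen and in PBS. If it is invisible, the answer is no, whatever the reason. Shrinking it for another scan would describe a state we won't dissect. I will approve the PBS scans as written.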